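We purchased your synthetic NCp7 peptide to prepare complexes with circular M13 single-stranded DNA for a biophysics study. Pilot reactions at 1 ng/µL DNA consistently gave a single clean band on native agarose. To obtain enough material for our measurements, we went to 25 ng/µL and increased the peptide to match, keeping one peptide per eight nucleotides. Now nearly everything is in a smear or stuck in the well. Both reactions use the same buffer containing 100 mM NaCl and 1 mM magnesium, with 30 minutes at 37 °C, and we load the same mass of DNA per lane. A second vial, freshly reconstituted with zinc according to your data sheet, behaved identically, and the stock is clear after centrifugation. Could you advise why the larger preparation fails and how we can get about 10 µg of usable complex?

The most likely cause is aggregation at the higher concentration. NCp7 quickly compacts individual circles, which then stick together in a separate, slower step. At 1 ng/µL, they mostly stay apart, whereas at 25 ng/µL the circles join into networks, even at the same ratio. Your peptide has also risen from about 0.4 to 9.5 µM, which can increase occupancy. The second vial and clear stock make faulty peptide unlikely.

We recommend scaling by volume. For 10 µg of DNA, prepare 10 mL at your pilot conditions, or 20 mL to allow for losses. Dilute the DNA and peptide separately to twice their final concentrations, then combine equal volumes with prompt mixing to avoid local peptide excess. Use low-binding tubes, and verify a 1 mL reaction before preparing the rest as identical aliquots. Run free DNA alongside and look for a tight band ahead of it, since compact circles pass through agarose more easily.

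If your measurement needs a higher concentration, first test 1, 2, 5 and 10 ng/µL on one gel and take the highest that gives a clean, fast band. Alongside, try one peptide per 10 to 15 nucleotides, or a shorter incubation. Either may reduce bridging, although both can leave compaction incomplete, so compare mobility with your pilot complex. Keep the 100 mM NaCl and 1 mM magnesium, because lowering either favors aggregation. Include a 25 ng/µL reaction treated with SDS and proteinase K, as recovery of the normal DNA band would confirm that peptide holds the aggregates together.

Alternatively, form the complexes dilute at 37 °C, chill them to slow aggregation, and concentrate a trial portion in a prerinsed centrifugal ultrafiltration unit, using short, gentle spins and mixing between them. The complexes may aggregate again or stick to the membrane, so check both mobility and recovery at each stage. Measure recovery on a deproteinized aliquot against DNA standards, because bound peptide can suppress staining. Diluting an already aggregated preparation may not restore single particles.

Should concentration fail, the dilute material is suitable for AFM, electron microscopy and many fluorescence measurements. Prepare it on the day of use, and keep EDTA out of the buffer to preserve the zinc fingers.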